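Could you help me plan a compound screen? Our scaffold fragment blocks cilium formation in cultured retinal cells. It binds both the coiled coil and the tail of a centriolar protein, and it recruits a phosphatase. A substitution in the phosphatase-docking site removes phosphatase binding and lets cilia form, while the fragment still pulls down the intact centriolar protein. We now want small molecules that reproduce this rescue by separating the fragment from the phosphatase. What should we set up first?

First confirm that you would be screening the right interface. The intact centriolar protein could come down through one contact even if your substitution destroyed the other.

Repeat the pull-down with the exact wild-type and mutant fragments from the cilium assay, using intact, coil-deleted and tail-deleted partners. If both contacts survive individually, develop the phosphatase displacement assay. If either deletion partner binds the wild type but not the mutant, the rescue could reflect loss of that remaining contact, the phosphatase, or both. Hold the screen until a more selective mutation separates them.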